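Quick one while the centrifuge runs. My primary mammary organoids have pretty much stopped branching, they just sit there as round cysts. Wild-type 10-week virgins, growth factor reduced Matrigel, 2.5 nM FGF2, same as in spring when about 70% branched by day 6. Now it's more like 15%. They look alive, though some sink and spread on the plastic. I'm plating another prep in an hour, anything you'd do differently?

Today I'd use fresh FGF2 and, if you can borrow one, a Matrigel lot that's currently working for someone. My best bet is tired FGF2, since live, round cysts are what you get without growth factor. Use a new vial or a never-thawed aliquot stored with carrier protein, and check the dilution: 2.5 nM is roughly 40 to 45 ng/ml.

The gel is the next suspect, because sinking suggests it's dilute or setting slowly. Thaw it on ice and remove nearly all the liquid from the pellet before resuspending. Set a thin Matrigel underlay for 10 to 15 minutes, then plate on a 37°C block at one or two organoids per microliter. Give it 30 to 45 minutes before adding warm medium down the wall.

Less likely is overdigestion, especially if the collagenase has changed. Stop while you still have chunky duct fragments, and do three or four brief differential spins to remove single cells.

To tell these apart, plate old and fresh FGF2 in each available Matrigel lot, in triplicate, with a no-FGF2 control. Score only fully embedded organoids at day 6, since those touching plastic spread regardless. Rescue by either swap identifies the culprit. If nothing branches, replace the ITS and base medium and shorten the digest. If the lot is at fault and you're stuck with it, try three parts Matrigel to seven parts neutralized collagen I, which supports branching well but will need its own baseline.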